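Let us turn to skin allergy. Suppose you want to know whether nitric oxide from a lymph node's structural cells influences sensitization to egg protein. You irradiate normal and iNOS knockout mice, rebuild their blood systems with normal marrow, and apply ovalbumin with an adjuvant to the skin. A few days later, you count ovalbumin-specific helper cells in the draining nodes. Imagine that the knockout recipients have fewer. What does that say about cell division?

Those numbers are built in stages. An inflamed node first holds on to passing lymphocytes, and then the rare ones that recognize antigen multiply. Lose the first stage and you get a small count even with excellent division. Irradiated iNOS-deficient hosts can lose it while intact knockouts keep it, so removing a brake may look like removing an accelerator. The evidence is slight and comes from infection, which means you must test it in allergy.

Give each chimera type its own unsensitized controls, and set up the same pairs in unirradiated mice of both genotypes. Collect matching nodes before effectors emigrate. Now divide sensitized by unsensitized geometric mean cell number in each group. Do it again for bystanders, because their accumulation reflects traffic. Compare groups using the group-by-treatment interaction on log counts, with confidence intervals.

When all groups enlarge alike, you may interpret expansion, with the intact mice as your reference. When only the knockout recipients give a ratio near one, your question is still open, and you need a design without irradiation.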